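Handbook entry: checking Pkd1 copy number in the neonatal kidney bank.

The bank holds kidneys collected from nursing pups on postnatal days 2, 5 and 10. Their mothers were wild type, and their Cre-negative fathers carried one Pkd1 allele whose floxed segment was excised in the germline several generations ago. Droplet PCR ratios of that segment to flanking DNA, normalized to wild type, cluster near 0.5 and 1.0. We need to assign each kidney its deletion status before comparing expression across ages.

Read the ratios directly, calling samples near 0.5 heterozygous and those near 1.0 wild type at all three ages.

Age matters when CreERT2 must delete the segment in pups receiving tamoxifen through milk. Measured deletion can then drop to about 1% with induction after the first week, and excised circles may mask some loss, so each induction day needs its own measurement and junction confirmation. These pups inherited an allele that was already deleted, so no excision took place in their kidneys.

1. Include wild-type DNA, a known heterozygote and a water blank on each plate. These locate the two expected clusters and reveal contamination.
2. Divide each inside/outside ratio by the wild-type value. This corrects for a consistent difference between the amplicons.
3. Assign genotypes using the same thresholds throughout. A carrier has the deletion in every cell, and a gap of 0.5 is far larger than ordinary assay noise.
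4. Repeat intermediate readings, since they suggest mixed samples or poor droplet separation.
5. Proceed with the expression comparison. Collection age cannot alter an inherited genotype, so separate calibrations are unnecessary.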